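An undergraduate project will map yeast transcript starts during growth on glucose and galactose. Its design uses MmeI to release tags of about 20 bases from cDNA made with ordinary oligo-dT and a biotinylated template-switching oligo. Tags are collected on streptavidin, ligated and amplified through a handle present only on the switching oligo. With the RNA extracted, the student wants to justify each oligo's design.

Reads come from whatever passes every selection, including unwanted products containing the oligo-dT primer's sequence. Placing 5′ biotin-TEG on that primer discourages such products, possibly by hindering template switching at its end. The apparent cost is capturing poly(A) ends, yet these lack the handle and should not multiply exponentially. It follows that both oligos should carry 5′ biotin-TEG.

This logic is independent of the cutting enzyme, but the slender evidence concerns EcoP15I. With MmeI, test both primer versions on one RNA sample, comparing raw-read fractions containing the primer in either orientation.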